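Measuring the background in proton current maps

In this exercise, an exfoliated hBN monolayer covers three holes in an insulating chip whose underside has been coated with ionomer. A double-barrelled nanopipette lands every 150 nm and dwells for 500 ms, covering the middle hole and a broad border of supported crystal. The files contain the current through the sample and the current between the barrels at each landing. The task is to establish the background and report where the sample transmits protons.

Trace every wrinkle in the border to see whether it reaches a hole before choosing any background pixels. Use atomic force microscopy height and adhesion maps recorded after coating, which creates wrinkles, and include all three holes. Look for ridges a few nanometres high and tens of nanometres wide.

The whole border might seem a natural blank. Yet protons that cross the monolayer at a wrinkle can move along the hollow beneath it to the ionomer, even by way of an unscanned hole. Averaging these pixels inflates the background, and dismissing them as faults removes real transport.

Next, average the final 100 ms of each dwell and verify even wetting from the barrel current. Overlay the result on the ridges, expecting any active line to look about as wide as the meniscus. Take the background from flat support clear of wrinkles and rims. Plot separate histograms of log current for that region, supported wrinkles, and the wrinkled, rim and featureless parts of the hole. Investigate leakage where supported activity lacks a connection.

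This conduction has seldom been observed, and water is only its presumed medium, so your wrinkles may prove inactive.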